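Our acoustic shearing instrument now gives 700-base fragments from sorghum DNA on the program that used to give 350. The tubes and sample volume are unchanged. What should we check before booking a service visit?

Suspect the water bath first, since poor coupling weakens shearing. Assuming a Covaris-style instrument, check these in order.

1. Refill with fresh deionised water to the level specified for your holder.
2. Degas for 30 to 60 minutes if your model requires it, and confirm that the pump runs.
3. Verify the bath temperature against the protocol.
4. Check the holder's seating, any required intensifier, and the saved settings.
5. Spin tubes briefly to remove bubbles.

Then shear commercial lambda DNA beside your sorghum, sizing both before bead cleanup. If only sorghum runs long, clean up or dilute it, because polysaccharides and viscosity can impair shearing. If both do, book service and send them the traces. Meanwhile, a time course with longer treatments may get you back to 350.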